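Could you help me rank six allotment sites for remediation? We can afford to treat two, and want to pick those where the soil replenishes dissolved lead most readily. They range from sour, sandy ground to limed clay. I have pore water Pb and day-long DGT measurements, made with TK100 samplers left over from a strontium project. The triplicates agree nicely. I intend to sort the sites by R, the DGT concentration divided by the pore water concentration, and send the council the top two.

Remeasure all six soils with Chelex samplers and rank them on those R values. TK100 gives off protons, which probably dislodge sorbed lead, so it can overstate resupply about threefold to tenfold. Poorly buffered ground is likely to be inflated most, so your sandy plots could take the budget from sites that need it more. Agreeing triplicates cannot reveal a bias they all share. Don't divide by a common factor or exempt the limed clay, since the excess varies and can occur despite carbonate. Meanwhile, label your figures as upper bounds.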